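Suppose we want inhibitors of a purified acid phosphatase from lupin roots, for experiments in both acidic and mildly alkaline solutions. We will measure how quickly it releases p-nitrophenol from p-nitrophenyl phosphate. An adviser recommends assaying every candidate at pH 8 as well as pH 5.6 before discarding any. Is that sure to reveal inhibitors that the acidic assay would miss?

Product accumulates as rate multiplied by time. At equal times in the linear range, blank-corrected signal with ligand divided by signal without it therefore gives R, the relative rate in that condition alone.

For cyclic AMP and bacterial Hel, R exceeds one at pH 5.6 but falls below one at pH 8, so acid alone misses an inhibitor. Lupin enzyme may differ.

So yes, provided controls clearly exceed blanks, you will detect measurable inhibition in either tested condition, though not elsewhere. Measure both ratios, keep compounds with either reproducibly below one, and confirm them in your working solutions.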